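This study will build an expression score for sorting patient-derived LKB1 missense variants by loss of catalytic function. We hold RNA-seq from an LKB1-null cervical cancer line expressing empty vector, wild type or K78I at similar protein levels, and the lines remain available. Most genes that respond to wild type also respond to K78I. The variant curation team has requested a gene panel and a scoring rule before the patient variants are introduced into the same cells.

Panel selection will wait for a D194A reference line. The obvious approach would keep genes that differ between wild type and K78I and discard the shared responses as kinase-independent. However, K78I reportedly retains about 10% activity and can produce a nearly normal expression profile. That filter could discard the very genes that distinguish weak variants from inactive ones.

1. We will profile empty vector, wild type, K78I and inactive D194A together, using independent transductions and matched protein levels. K78I will serve as the partial-activity reference.

2. We will measure phospho-SIK and phospho-AMPK against empty vector. Wild-type lysate diluted into null lysate must show detection below 10% of the normal signal. The reported K78I activity is approximate and will not be used as a calibration value.

3. We will verify that both mutants localize normally and bind STRAD and MO25, so that structural damage is not mistaken for catalytic loss.

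4. For each gene clearly changed by wild type, we will calculate R = (mutant − empty vector)/(wild type − empty vector) from log expression.

5. Genes rescued by K78I but not D194A will form the main panel, representing a low activity requirement. Any genes rescued by neither will form a second panel, representing a higher requirement. Genes rescued by both will be excluded as probably kinase-independent.

6. Each patient variant will receive a median R for each panel. Failure on both will suggest severe loss of function, while rescue of only the main panel will suggest partial activity. We will attribute failure to catalysis only after checking abundance, localization and binding.

Reports will not convert R into percent activity, because transcription can saturate and the thresholds have not been titrated. They will also state that a normal score does not establish normal tumor suppression, since an allele can restore expression yet fail to restrain growth.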